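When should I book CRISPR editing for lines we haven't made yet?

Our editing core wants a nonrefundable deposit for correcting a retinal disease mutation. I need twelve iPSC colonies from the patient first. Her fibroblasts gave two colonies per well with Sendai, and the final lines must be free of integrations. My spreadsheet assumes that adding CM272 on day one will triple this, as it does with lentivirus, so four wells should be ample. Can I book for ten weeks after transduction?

Don't pay on that forecast, because those wells may give you nothing to edit. CM272 after Sendai transduction can prevent colony formation altogether. The compound helps reprogramming factors reach chromatin, but it also activates type I interferon response genes. Sendai supplies the factors only while its RNA keeps replicating, and the antiviral response probably shuts that down. The drug cannot reprogram anything alone, so forty treated wells could be as empty as four.

Rebuild the schedule around one of two routes. The simpler is Sendai without the compound. Twelve colonies at two per well requires six wells on average, so seed about ten. Alternatively, transfect episomal plasmids and then give CM272, starting at 200 nM for 48 hours. That route needs its own yield estimate. Either way, confirm the booking once you have counted colonies around day 30, allowing your usual time for expansion and characterization.

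Support for the incompatibility is still slim, and interferon is only the likely explanation. You can check with three spare wells each of drug and vehicle, but let no deadline depend on them.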